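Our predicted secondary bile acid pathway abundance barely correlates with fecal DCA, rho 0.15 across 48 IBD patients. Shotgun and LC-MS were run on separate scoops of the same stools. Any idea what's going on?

My best bet is that your pathway score isn't measuring DCA producers. Even a good score may correlate only modestly, and 48 patients gives a wide interval (roughly -0.15 to 0.4).

- Check which genes drive the score. Bile salt hydrolases and hydroxysteroid dehydrogenases often swamp the bai genes that make DCA. Even baiA, baiB, baiCD, baiF and baiH hits can come from homologs in nonproducers, so rescore on baiE, including uncultured carriers, and see whether it tracks DCA better.
- Concentration also reflects stool water, transit and bile acid loss, which vary widely in IBD. Try DCA/(DCA + cholic acid), and examine patients with ileal resection or recent antibiotics separately.
- Separate scoops add noise, though probably less. If the correlation stays weak, homogenize ten stools and rerun both assays in duplicate, using baiE qPCR for the genes.

Plot the rescored data too, since DCA can plateau at low producer abundance.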